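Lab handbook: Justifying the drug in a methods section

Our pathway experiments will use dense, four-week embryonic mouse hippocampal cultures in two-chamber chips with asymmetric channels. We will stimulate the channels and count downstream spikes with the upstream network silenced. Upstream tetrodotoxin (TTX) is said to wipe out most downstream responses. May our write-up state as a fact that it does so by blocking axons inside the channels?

That sentence would turn a probable cause into a proven one.

1. State the loss plainly, because most responses disappear despite a normal downstream spontaneous rate.
2. Call axonal block likely, because the loss is known in older cultures, which might need upstream bursts to respond.
3. Acknowledge that comparisons with glutamate antagonists involve different ages and response measures, since either could contribute.
4. Use 50 µM CPP plus CNQX upstream, because these antagonists abolish upstream responses while sparing axonal excitability and downstream responses. Give that as your justification.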